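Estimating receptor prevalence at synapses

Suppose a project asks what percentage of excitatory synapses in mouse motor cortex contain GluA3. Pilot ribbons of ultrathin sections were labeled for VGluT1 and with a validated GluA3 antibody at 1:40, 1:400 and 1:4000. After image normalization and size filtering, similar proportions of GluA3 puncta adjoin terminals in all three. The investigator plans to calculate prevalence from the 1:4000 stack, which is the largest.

Prevalence depends on how many receptor-bearing synapses the stain finds. Dilution tends to erase synaptic and nonsynaptic puncta alike, so matching proportions can conceal a two- to eightfold undercount.

First divide GluA3-positive synapses by volume in each stack. Select a dilution that retains this density, then divide its GluA3-positive synapse count by its reference synapse count. The proportion of puncta at synapses is better suited to comparing antibodies.

The size of the loss is only loosely established, so consult your own density curve. If it is still rising at 1:40, prevalence may remain underestimated.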